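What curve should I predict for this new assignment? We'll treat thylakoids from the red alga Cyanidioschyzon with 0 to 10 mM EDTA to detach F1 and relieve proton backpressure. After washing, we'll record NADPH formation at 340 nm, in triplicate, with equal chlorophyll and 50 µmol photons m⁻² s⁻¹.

Increasing an extractant increases its reach, and other lightly bound parts may go with the target. When ribosomes are separated into subunits by withdrawing magnesium, some ribosomal proteins fall off as well.

Red algae, like cyanobacteria, gather light with surface-mounted phycobilisomes. If these detach, I'd expect a shallow rise and an early plateau that undersells uncoupling. That happens in Synechocystis, where EDTA removes antennae along with F1: dim-light rates rise only about 35%, but roughly double when antennae are restored. I can't assume those sizes, or even the loss, in this alga.

I'll therefore blot for phycobiliproteins and F1 across the series. I'll also try rebinding the alga's own purified phycobilisomes to stripped and control membranes, for 20 minutes in darkness in magnesium buffer. If the plateau is false and rebinding works, thoroughly stripped samples should climb towards reconstituted controls given 5 µM FCCP.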